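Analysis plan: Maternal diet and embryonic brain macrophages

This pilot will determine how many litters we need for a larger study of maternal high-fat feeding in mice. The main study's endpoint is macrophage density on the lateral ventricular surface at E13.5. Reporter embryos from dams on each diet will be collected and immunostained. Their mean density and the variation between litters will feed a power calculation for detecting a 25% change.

The natural first choice would be to count slide-mounted cryosections. However, surface macrophages detach in that preparation, so both the mean and its variance would partly reflect handling, and the sample size would inherit those errors.

We will instead embed closely staged, unopened brains in agarose and cut 500 µm vibratome slices. Most importantly, each slice will promptly receive a second covering of agarose, set under a temporary coverslip, to secure the exposed cells throughout CD206 and ZO-1 staining. Density will be attached cells divided by surface area, taken from uniformly labeled confocal planes clear of the cut faces.

The technique rests on little evidence, and diet might alter adhesion. We will therefore image slices from both groups before and after staining, and resolve any cell loss before using the counts.

Densities will then be averaged by litter. For 80% power at a two-sided 5% level, litters per group will be approximately 16 × (s/d)², where s is the standard deviation of litter means and d is 25% of the control mean.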